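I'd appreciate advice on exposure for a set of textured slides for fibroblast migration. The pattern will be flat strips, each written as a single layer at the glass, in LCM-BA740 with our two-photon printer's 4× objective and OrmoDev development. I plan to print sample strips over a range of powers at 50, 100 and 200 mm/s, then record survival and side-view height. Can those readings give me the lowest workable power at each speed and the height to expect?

Yes, those are the right readings. Single-layer measurements cause trouble when someone uses them to set the layer spacing of a tall object. In this system they can overestimate that spacing about fivefold, leaving stacks short, deformed or missing regardless of extra power. Your strips are each one layer thick, so your samples already represent the finished part.

Go ahead with the power series at each speed, keeping the line spacing and focus position the same as in the final pattern. Develop the samples just as you will the migration slides. For each speed, note the lowest power that leaves complete strips attached, and measure the heights of the survivors from the side.

Expect the required power to climb as the scan gets faster. If strips wash away, increase the power or slow the scan, which is the correct remedy for a lone layer.

Choose a power and speed whose strips survive at the height you want, take that measured height as your expected value, and print the full set with those settings.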